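Some things matter to a cell only when it has work to do, and an experiment that removes the work can make them look irrelevant.

Take miniature guts grown from mouse cells. For about three days after they are split, a regulator called YAP is active. Melatonin given early strengthens a prostaglandin's ability to induce regenerative stem cells. Given later it does not, probably because it can sustain YAP activity but cannot start it.

Or take the sensory nerves of an isolated colon. Blocking the messenger substance P makes no measurable difference to their firing during a quick inflation, but dampens it during a slow, forceful one. The quick version probably releases too little messenger. Both experiments miss a real effect by asking too little of the tissue.

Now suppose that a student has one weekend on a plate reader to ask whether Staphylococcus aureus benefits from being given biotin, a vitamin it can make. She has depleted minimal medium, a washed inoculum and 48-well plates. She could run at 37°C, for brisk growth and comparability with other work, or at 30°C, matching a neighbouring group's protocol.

The first option tests the cells where life is easiest, and where their own production may keep pace with need. It corresponds to the settled organoid or the quick inflation, so she risks dismissing a useful vitamin. Analogy cannot tell her which temperature exposes a benefit; that is a fact about the bacterium.

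She should choose 30°C. There, biotin can shorten doubling time from about four hours to two and a half, despite offering nothing at 37°C. Extra fatty acid synthesis for a cooler membrane is one unproven explanation. She should start at OD600 0.0001, compare zero with 4 nM biotin, and record for about 40 hours. Because laboratories have had mixed results, she should confirm the outcome in independent cultures, with a 37°C comparison when the reader is next free.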